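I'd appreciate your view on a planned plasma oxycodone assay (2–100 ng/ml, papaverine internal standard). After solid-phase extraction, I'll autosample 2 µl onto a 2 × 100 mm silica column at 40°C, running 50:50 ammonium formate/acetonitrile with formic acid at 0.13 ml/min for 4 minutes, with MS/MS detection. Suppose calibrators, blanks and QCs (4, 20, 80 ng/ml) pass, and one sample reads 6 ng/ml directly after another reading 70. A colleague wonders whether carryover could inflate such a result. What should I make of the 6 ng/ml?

I'll start with how much carryover would be needed. To create the whole 6 ng/ml, nearly 9% of the preceding sample would have to reappear, and even adding 1 ng/ml takes about 1.4%. A working autosampler typically carries over roughly 0.1% or less, which would add 0.07 ng/ml.

Is anything here unusually sticky? Oxycodone is a protonated amine in this mobile phase, so it can bind to silanols on glass and on the silica column. But ammonium ions compete for those sites, formic acid limits their ionisation, and 50% acetonitrile discourages adsorption to the needle, rotor seal and tubing. Warming to 40°C helps desorption and should not degrade the drug in minutes. Extraction cartridge or vial losses would be shared with the calibrators, and contamination from them should show in extracted blanks. Papaverine might linger too, but it is added equally to every sample, and any excess would slightly lower the calculated result.

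I also wonder about the short run. Four minutes at 0.13 ml/min is 0.52 ml, only about two column void volumes by my rough estimate, so retained material could emerge in the next injection. However, oxycodone itself must elute within the run for the calibrators to work, and substantial tailing or late plasma interference should disturb the blanks and the 4 ng/ml QC. The most direct evidence is a blank following a high standard. If one after the 100 ng/ml calibrator meets the usual limit of 20% of the lowest calibrator's response, carryover from 70 is below about 0.3 ng/ml.

I would accept the result as about 6 ng/ml. It is three times the lower calibration limit, with a passing QC nearby, and plausible carryover is far too small to change it. Showing your colleague a blank placed after the top calibrator should settle the question.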